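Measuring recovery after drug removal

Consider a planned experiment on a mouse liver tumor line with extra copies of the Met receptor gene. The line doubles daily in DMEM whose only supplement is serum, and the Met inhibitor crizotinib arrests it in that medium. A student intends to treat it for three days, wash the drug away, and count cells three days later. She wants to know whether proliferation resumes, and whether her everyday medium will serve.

Recovery counts arise from surviving cells dividing again once inhibition is lifted. They reflect the drug's lasting effect only if the medium supports division. That condition fails in one Met-amplified line from a recurrent mouse mammary tumor, which stalls unless given hepatocyte growth factor (HGF), the receptor's ligand. Laboratories differ in whether they find such dependence, so a line of unknown behavior should have its growth and drug response compared with and without HGF.

The liver line's behavior is known. It doubles daily and responds to crizotinib with no HGF added, so the everyday medium supports exactly the growth that the student wants to follow.

She should prepare replicate wells for continuous solvent, continuous drug, and drug followed by washout, seeding sparsely enough to avoid crowding. On day three, she washes all groups alike, counts sample wells and replaces the appropriate media. On day six, she calculates doublings as log2(day-six count/day-three count). Washout values approaching the solvent group's indicate recovery, while values near the continuous drug group's indicate a persisting effect. She should run the experiment in her everyday medium.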